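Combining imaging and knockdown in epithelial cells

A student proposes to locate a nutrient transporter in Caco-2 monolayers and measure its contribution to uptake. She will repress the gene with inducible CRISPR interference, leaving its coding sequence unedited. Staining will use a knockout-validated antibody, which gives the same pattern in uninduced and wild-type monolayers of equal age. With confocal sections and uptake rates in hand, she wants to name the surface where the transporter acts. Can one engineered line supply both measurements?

One line is sufficient here. A separate imaging line is called for when depletion relies on a degron fused to a membrane protein whose location has not been independently established. Such a fusion can appear in the wrong place while the cells grow normally. This is known for one putative Toxoplasma transporter, and its extent in other systems is unknown. In that kind of design, the untreated degron line is compared with a small-epitope knock-in at matched stages.

The student's transporter carries no fusion. CRISPR interference acts on transcription, so the antibody detects native protein, and the matching wild-type pattern shows that the uninduced line displays it normally. An epitope knock-in would only introduce a tag where none is needed.

She should stain uninduced monolayers with apical and basolateral markers and take the location from those images. She should then induce repression, confirm loss of the protein and measure uptake against her ordinary knockdown controls, using the same line throughout.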